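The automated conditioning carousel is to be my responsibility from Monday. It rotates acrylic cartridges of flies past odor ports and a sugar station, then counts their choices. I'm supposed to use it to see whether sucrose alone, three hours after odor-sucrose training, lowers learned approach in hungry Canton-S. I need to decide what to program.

The tempting move is another stop at the sugar station. But in Canton-S, sucrose weakens approach in housing-type agar vials and doesn't in T-maze tubes. I can't tell yet which our cartridges resemble, so that program might hide the effect.

I'll compare five minutes of dried sucrose against plain paper in both cartridges and agar vials, all without odor, checking that the plain-paper flies remember. If sucrose lowers scores in both, I'll automate the meal. If it does so only in vials, I'll do that step by hand in vials.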